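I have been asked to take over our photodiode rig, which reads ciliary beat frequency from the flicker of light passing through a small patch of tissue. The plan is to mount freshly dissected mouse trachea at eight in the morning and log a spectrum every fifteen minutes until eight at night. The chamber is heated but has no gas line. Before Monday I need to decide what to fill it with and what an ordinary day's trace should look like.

My instinct is buffered saline with calcium and magnesium, but the cilia keep beating without those additions. What they need from me is potassium and glucose. I will make 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, dissect in it, and set the chamber to 37.5 °C. No CO₂ is required.

That should last twelve hours, though I must not expect a level trace. With glucose, the spectral peak should climb by roughly a third. Without it, the peak would sag after the first couple of hours. Nobody knows why it climbs, and richer medium does not stop it, so any later treatment needs untreated tissue from the same mouse read at the same hour.

The photodiode could also report a normal rate from a few survivors in damaged tissue. I will borrow a camera to count beating cells and follow 1 µm beads.

Evidence for this bath is thin and does not cover repeated readings of one piece. Monday will therefore be a full-day pilot beside L-15 with 10% fetal bovine serum, with pH and viability checks.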